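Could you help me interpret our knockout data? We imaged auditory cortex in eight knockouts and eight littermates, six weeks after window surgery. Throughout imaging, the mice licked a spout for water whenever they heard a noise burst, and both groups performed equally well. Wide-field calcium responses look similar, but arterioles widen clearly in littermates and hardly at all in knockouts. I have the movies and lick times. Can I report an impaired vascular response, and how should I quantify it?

A hasty verdict would dismiss this as a sedation artefact and throw away a potentially real phenotype. Normal calcium with almost no dilation is what chlorprothixene can produce, and isoflurane above roughly 1.5% may also weaken dilation. When animals must be anaesthetised, that is the reason to choose about 1% isoflurane without the sedative. Your mice were performing a task, so they were awake, and the surgical drugs had long since cleared. Keep your preparation and use the standard analysis.

1. Code the files so that the analyst cannot see genotype, and register the frames to remove movement.
2. Select arterioles within the sound-responsive region, excluding veins. Sample comparable calibres and depths in both genotypes, since these influence the response.
3. Use correct trials with comparable licking, because movement and arousal also affect vessels.
4. Extract diameter over time and average the sound-aligned trials for each segment. Define a prestimulus baseline and a common peak window, and inspect the full traces in case knockouts simply respond late.
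5. Express dilation as 100 × (peak − baseline) / baseline. Give resting diameter as well, because vessels that start wider can show smaller percentage changes. Add onset and peak times wherever a response is measurable.
6. Apply the same calculation to silent stretches. Results in this field, including the drug effects, differ from lab to lab, so establish in your own data that littermate dilation is well above spontaneous variation.
7. Quantify calcium responses in the same regions and trials, rather than judging their similarity by eye.
8. Compare genotypes with the mouse as the unit, using animal means or a mixed model, and report the effect with its confidence interval.

If the difference holds, you can report reduced sound-evoked arteriolar dilation in awake knockouts despite similar wide-field neuronal responses. Identifying the cell type responsible will take further experiments.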